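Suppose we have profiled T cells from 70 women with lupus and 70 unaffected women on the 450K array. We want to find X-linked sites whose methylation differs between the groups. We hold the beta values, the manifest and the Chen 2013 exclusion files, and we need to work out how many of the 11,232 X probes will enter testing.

A variant can distort a probe on any chromosome, but filtering removes only listed probes. For a list L and the manifest's X probes M, the loss is therefore the size of L ∩ M.

The shortcut, 11,232 × the array-wide excluded fraction, holds only if X is flagged at the overall rate. For Chen's polymorphic list, it predicts over a thousand, yet the intersection is empty, as on Y. The cross-reactive companion covers both.

Hence we compute each list's intersection for every chromosome and adopt a recent annotation covering X, which should remove approximately 150–180 X probes at allele frequencies exceeding 1%.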